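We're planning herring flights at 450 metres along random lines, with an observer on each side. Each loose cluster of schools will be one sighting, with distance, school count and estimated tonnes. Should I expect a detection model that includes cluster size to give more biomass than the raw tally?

Probably, but the increase may be false, because your observers decide where one object ends. Anything that reads a crowd as an individual returns low numbers and large sizes. Light scattering does this with gene-delivery particles, which cluster, probably through surface sugars, and register as giants.

Your equivalent would be distant schools merged into one sighting, while close ones are logged separately. That is suspected in tuna surveys and needs checking for herring. The model would conclude that small, remote clusters were overlooked, and restore fish you already have.

Before fitting it, graph total schools and total tonnes by equal-width distance band. Real losses should pull these down, whereas regrouping won't. If only the sighting count falls, use a strip transect across the level range and report it as a relative index.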